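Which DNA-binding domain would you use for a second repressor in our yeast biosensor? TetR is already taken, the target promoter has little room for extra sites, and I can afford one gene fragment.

I'd use LacI. It is well established in yeast, works independently of TetR, and can repress from a single operator of about 20 bp. IPTG also relieves repression, giving you an easy check that it works.

Order full-length, yeast-optimised LacI with a C-terminal SV40 NLS, about 1.1 kb, and integrate it under a fairly strong promoter such as TEF1. Put one symmetric lac operator just downstream of the TATA box, replacing existing bases to preserve spacing. That change fits on primers, so it won't cost you a second fragment. Start without a repression domain, but include a cloning site for adding one.

Two alternatives suit particular constraints:

- LexA is better if your only space is upstream and you don't need an inducer. Fuse it to Tup1 or Ssn6, which you can amplify from genomic DNA.
- dCas9-Mxi1 is better if you can't alter the promoter at all, provided you can borrow the plasmid, since it is too large for a cheap fragment.

I wouldn't spend the fragment on a three-finger protein, because its short site recurs throughout the genome and repressor fusions can be toxic.

Measure the modified promoter without LacI first, since the operator itself can lower output. Then compare with and without LacI, adding 5 to 10 mM IPTG to check reversal.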